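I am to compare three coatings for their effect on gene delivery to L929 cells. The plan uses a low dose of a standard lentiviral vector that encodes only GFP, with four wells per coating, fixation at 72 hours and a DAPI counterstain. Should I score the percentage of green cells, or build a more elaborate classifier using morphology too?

I would be relying on cells to announce their own exposure, which fails whenever the exposure damages them enough to silence the announcement. GFP-expressing mouse hepatitis virus does that in this very line. It fuses and kills cells, leaving attached, dark syncytia that have to be found by their clustered nuclei.

For that to happen, though, there must be a destructive infection. This vector delivers no viral genes. It cannot replicate or make the cells produce a fusion protein, so there is no progression from green cell to dying syncytium.

The simple percentage will do. I'll segment nuclei, set the GFP threshold on untransduced wells, and compare the positive fraction across coatings.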